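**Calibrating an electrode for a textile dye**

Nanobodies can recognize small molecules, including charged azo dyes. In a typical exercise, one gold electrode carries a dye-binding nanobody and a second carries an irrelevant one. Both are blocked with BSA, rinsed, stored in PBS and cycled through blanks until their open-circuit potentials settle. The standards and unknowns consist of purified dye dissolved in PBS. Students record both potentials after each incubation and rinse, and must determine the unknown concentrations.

Control subtraction requires that the control represent the background on the sensing electrode. This can fail when samples contain proteins, because even passing contact with them can shift a blocked nanobody surface's potential. Such assays may need overnight conditioning in dilute lysozyme. Here, however, the electrodes meet only salts and a small dye after the baseline. No protein exposure occurs, so PBS is a properly matched blank and the usual preparation is sufficient.

Begin by subtracting each electrode's own baseline from its later readings, all taken in the same electrolyte. Calculate the net response as ΔE(sensing) − ΔE(control), looking over both traces for drift or nonspecific dye adsorption. Plot the net response of replicate standards against concentration and fit a calibration curve. Set the detection threshold three standard deviations beyond the mean net blank response, in the direction the dye produces.

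Finally, read each unknown from the curve and report the uncertainty from replicates. Any unknown above the calibrated range should be diluted in PBS and measured again.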